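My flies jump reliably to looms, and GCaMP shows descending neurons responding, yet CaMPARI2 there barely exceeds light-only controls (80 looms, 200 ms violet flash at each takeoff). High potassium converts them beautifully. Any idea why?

My best bet is that the flash comes too early. Escape neurons fire briefly around takeoff, and CaMPARI2 can convert best some 500 to 750 ms later, probably because calcium and the sensor both take time to respond. Potassium holds calcium high, so it bypasses that problem.

1. Test timing first, since the lag varies between preparations and may not hold in flies. Keep the 80 flashes at 200 ms and compare delays of 0, 250, 500, 750 and 1,000 ms from takeoff, even if your GCaMP traces peak earlier. Better conversion at the same dose settles it. Give controls identical flashes between looms.
2. The calcium rise may be too small where you measure. The giant fiber, for example, may fire only once per escape. If no delay helps, measure the neurites where GCaMP responds, and check that your stock isn't the lower-affinity L398T variant.
3. Too little light may reach the cells, particularly if your potassium test used dissected brains. Cuticle attenuates violet, and a jumping fly can leave the beam, especially with delayed flashes. Try tethered flies, then more intensity or trials.

CaMPARI2's green fluorescence dims when it binds calcium, so imaging a few looms on your GCaMP rig will show you where and roughly when to flash. If there is no dip even after averaging, I'd stay with GCaMP for these neurons.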